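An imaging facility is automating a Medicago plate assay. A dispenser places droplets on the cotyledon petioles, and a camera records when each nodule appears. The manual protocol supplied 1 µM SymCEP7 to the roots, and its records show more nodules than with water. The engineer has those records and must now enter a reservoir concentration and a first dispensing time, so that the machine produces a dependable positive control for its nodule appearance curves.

Counts reflect receptor exposure, roughly the applied concentration multiplied by the fraction gaining access. Bypassing the root endodermis probably raises that fraction, so the concentration must fall. Overshooting reverses the response: petiole doses of 10 pM to 10 nM promote, 100 nM shows no effect, and 1 µM reduces and delays nodulation. Enter 10 nM, and verify tenfold steps from 1 pM to 1 µM individually against water.

Likewise, arrival time equals start time plus transit. Root entry takes about 48 hours, requiring pretreatment. Susceptibility is brief, so dispense onto shoots at inoculation, since a day later appears ineffective.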